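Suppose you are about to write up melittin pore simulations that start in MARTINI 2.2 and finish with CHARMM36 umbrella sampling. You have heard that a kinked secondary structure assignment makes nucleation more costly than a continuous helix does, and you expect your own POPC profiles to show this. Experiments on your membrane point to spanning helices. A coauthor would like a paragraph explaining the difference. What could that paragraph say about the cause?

The usual approach is to show a bent peptide and say that the hinge destabilizes the pore. That singles out one feature when the two preparations differ in several. Build the paragraph as follows.

1. Establish the gap in your own system, because results vary between laboratories. Expect the kinked value to be roughly 25 kJ/mol higher in cholesterol-free POPC, with a metastable pore only for the helix. Both profiles will look converged, so convergence cannot choose between them.
2. Make the comparison fair. For the helix, apply 60° proper dihedrals with 400 kJ/mol force constants along the entire backbone, including the ends. Prepare the kinked version identically in the same membrane, with three independent replicas of each to measure error.
3. Count the pore-lining peptides and classify their shapes after backmapping and 50 ns of atomistic simulation. Expect mostly spanning peptides from the helix, and a mixture of spanning and U-shaped ones from the kink.
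4. Compute both profiles even if the open pores resemble each other, since the windows leading up to them also contribute.
5. If there is a gap, state the established cause plainly. The assignment sets starting structures that 50 ns atomistic windows do not erase.
6. Offer anything more detailed as a possibility. Trapped U shapes may stabilize the pore less, but kinked preparation also puts fewer peptides in the coarse-grained pore, which could account for the gap instead.
7. Attribute the difference to the whole assignment, because the kinked version frees both end residues along with the hinge.
8. Describe the helix as your working default. It agrees qualitatively with oriented circular dichroism and neutron scattering, although an imposed helix may persist and give too low a value.
9. Let the profiles decide what you publish. Give the helical result if they agree within replica error. Otherwise, give both and call the free energy dependent on preparation.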